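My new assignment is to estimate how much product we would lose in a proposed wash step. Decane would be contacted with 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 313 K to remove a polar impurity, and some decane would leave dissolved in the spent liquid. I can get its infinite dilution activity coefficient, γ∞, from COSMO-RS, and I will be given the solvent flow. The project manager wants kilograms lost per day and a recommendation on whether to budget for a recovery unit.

For a sparingly soluble, nearly pure alkane, the dissolved mole fraction is about 1/γ∞. Daily loss is then roughly the daily moles of ionic liquid times decane's molar mass, divided by γ∞. Everything rests on that coefficient.

If I used BP-TZVPD-FINE out of habit, its roughly tenfold overestimate would hide about nine tenths of the loss. My starting point is BP-SVP-AM1, which is both cheapest and closest for alkanes here. It runs low, so it will overstate the loss somewhat.

Not every lab gets the same outcome, so I'll compare those two levels and BP-TZVP with measurements for two or three alkanes in this liquid. Each level gets matching ion and solute files. My flow counts ion pairs, so any separate-ion γ∞ must be halved if the program hasn't converted it. I'll take the level with the lowest root mean square of ln(predicted/measured).

If the loss stays above our economic limit throughout that level's error range, I'll recommend recovery, and if it stays below, I won't. If the range straddles the limit, I'll request a solubility measurement.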